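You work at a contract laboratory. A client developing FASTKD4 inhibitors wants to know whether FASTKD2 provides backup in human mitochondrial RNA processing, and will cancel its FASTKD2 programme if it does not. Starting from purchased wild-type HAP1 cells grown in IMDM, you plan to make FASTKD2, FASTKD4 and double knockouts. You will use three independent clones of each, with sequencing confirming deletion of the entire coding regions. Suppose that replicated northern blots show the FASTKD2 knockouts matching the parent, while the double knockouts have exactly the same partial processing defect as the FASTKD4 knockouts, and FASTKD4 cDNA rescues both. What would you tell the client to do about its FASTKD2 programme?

The blots record steady-state RNA in selected clones, while the client needs to know whether FASTKD2 sustains processing when FASTKD4 is lost. Complete coding deletions exclude residual truncated protein, three clones make a clonal accident unlikely, and rescue ties the defect to FASTKD4. Because that defect is partial, there should also be room to see it worsen in the double knockout.

The weaker link is the assumption that deleting FASTKD2 removed a working activity. Sequencing the deletion shows that the gene is now absent, but says nothing about its function in the parent. Every clone descends from one purchased line, so a pre-existing deficiency would produce exactly this pattern, including the rescue. Still, FASTKD2 is broadly expressed, and nothing stated suggests that HAP1 lacks it. Nor is IMDM a persuasive explanation: its glucose helps cells with poor respiration survive, but northern blots read processing directly.

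What deserves attention is that the single knockout matches the parent. FASTKD2 normally supports mitochondrial 16S rRNA and ND6 mRNA, so its loss would be expected to leave some mark. If the blots covered only FASTKD4-dependent junctions, such as ND5–cytochrome b, a normal result is unsurprising. If they included those FASTKD2 targets, it is a warning about this background. As described, no result demonstrates that FASTKD2 was doing anything in these cells, and cancellation depends on that premise. The existing RNA can address it cheaply.

Backup in another tissue remains conceivable, as does an inhibitor behaving differently from a deletion, but neither possibility gives positive grounds to fund a programme.

I would advise cancelling, once one check confirms that FASTKD2 was functional in the parent: protein present, with 16S rRNA or ND6 mRNA falling on deletion. An inactive starting gene is a modest, unproven risk, but would make this negative uninformative. With that excluded, I would be fairly confident that FASTKD2 provides no meaningful backup for the processing events measured in HAP1, though less sure about other tissues.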